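Conditions chosen for one transformation often perform another, and the extra products get mistaken for the expected ones. Two things I've been reading make this concrete.

In DNA footprinting, chemicals that cut at guanine and adenine also cut at aminoallyl-dU, an artificial stand-in for thymine. The mechanism is unknown, but the surplus gel bands can make protected DNA look exposed.

In sulfamide synthesis, long heating with base joins two amino esters but can also flip their stereocenters, probably by briefly removing protons. The mass is unchanged, so a routine mass spectrum reveals nothing. A cold, short coupling is the recommended alternative.

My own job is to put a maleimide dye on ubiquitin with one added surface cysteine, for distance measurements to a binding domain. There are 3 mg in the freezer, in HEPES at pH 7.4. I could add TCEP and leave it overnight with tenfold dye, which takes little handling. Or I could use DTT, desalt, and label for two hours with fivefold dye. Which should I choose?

Overnight exposure is my version of the long heating, and ubiquitin's lysines are my unexpected cutting sites. I suspect that I'd get several positional isomers, still able to bind, and read their spread of distances as flexibility.

I'll take the second route. Unlike the chemist, though, I need to free my intended group as well as shorten the reaction. Surface cysteines on cytochrome b5 can form dimers that resist TCEP, and I don't know whether ubiquitin's will. I'll give it 10 mM DTT for 30 minutes and confirm monomer on a nonreducing gel. After thorough desalting, because DTT consumes maleimide, I'll label immediately. Then I'll get a peptide map, which should show dye on the cysteine alone.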